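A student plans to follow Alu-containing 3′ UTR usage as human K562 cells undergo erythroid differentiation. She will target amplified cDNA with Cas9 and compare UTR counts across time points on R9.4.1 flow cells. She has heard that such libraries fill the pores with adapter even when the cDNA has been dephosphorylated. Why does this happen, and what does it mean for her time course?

**1. Where does the adapter occupancy come from?**

Probably from 3′ hydroxyls, which survive dephosphorylation and may still join to adapters. Although that explanation is tentative, the effect is clear: adapter occupies over half the pores, and less than a tenth read strands.

**2. How should she change the preparation?**

Above all, she should block 3′ ends first, which nearly eliminates the occupancy. She incubates 2 µg cDNA in 50 µL of 1× terminal transferase buffer with 20 U enzyme, 0.1 mM ddGTP and 0.25 mM CoCl₂ (37 °C, two hours; 75 °C, 20 minutes). She then purifies, dephosphorylates and cuts. Before tailing and ligation, she adds 1.5 µL thermolabile protease (56 °C, 10 minutes; 70 °C, 15 minutes). This improves yield around fourfold, most likely by removing Cas9 from the cut ends.

**3. Why does this matter for UTR usage?**

Usage is estimated from ratios of counts, and sparse counts bury real shifts in sampling noise. The two steps together deliver about forty times the early yield, so she should apply both at every time point.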